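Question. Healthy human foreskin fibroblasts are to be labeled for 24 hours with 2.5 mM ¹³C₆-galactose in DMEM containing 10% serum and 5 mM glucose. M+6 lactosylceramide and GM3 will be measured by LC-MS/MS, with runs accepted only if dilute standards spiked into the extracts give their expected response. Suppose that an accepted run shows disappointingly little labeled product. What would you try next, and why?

Model answer. Poor instrument sensitivity is the usual suspect, but the spiked standards exclude it. More telling is that the cells are asked to build something on a reduced ration whose adequacy is unchecked. Scarce supplies depress output in ways easily attributed to something else. For instance, strong auxin doses from ethanol stocks, used to remove tagged proteins from worms, stunt their bacterial food by an unknown route, so underfeeding can masquerade as the intended effect.

Here the ration is glucose. It is tempting to blame tracer dilution and remove the remainder, and then to conclude that the cells are slow producers. Yet both low-glucose and glucose-free media reportedly label much worse than regular DMEM. The probable, untested reason is that synthesis loses more than enrichment gains.

I would therefore raise glucose to 25 mM and hold the tracer at 2.5 mM. Since the evidence is slight, I would keep some 5 mM wells and compare labeled amount per milligram of protein, which should be greater in high glucose. I would also add M+12, at 12.04 above each singly charged unlabeled precursor. Epimerization labels both hexoses even in high glucose, so M+6 alone understates these products more than threefold.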